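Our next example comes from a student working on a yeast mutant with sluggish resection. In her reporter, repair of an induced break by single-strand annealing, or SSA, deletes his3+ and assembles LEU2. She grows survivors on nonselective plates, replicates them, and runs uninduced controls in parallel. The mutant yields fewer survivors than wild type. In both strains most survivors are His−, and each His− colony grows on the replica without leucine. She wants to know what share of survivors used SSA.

Notice that all her His− colonies are Leu+. With a resection mutant, we would worry if some colonies grew on neither replica, because cells can complete SSA and still fail to grow without leucine. Such colonies need their junctions sequenced before anyone calls them end joining. She has none, so there is nothing to reclassify. She can divide His− Leu+ colonies by all colonies, correct for the uninduced background, and report that as SSA among survivors. The mutant's lower survival goes beside it as a separate result.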